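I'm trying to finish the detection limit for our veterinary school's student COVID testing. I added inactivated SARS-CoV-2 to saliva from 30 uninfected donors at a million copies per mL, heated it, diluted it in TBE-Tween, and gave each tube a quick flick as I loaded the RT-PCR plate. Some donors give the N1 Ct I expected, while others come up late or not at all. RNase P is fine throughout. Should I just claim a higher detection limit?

Test the flick before changing your claim. It resuspends particulates that probably inhibit unextracted reactions, and the apparent loss can reach a hundredfold.

Prepare fresh spikes, keeping donors separate. Heat for 30 minutes at 95 °C, cool, and mix with an equal volume of 2× TBE-Tween. Now leave the tubes upright on the bench for five minutes or longer. Load replicate 5 µL portions of the top liquid into 15 µL of master mix without disturbing the bottom. Then deliberately mix those tubes and load comparison wells. This pairing matters because other laboratories' experience with settling is inconsistent.

For each handling, count detections and subtract expected Ct from observed Ct. Assuming full efficiency, a delay of d cycles is an apparent 2^d-fold loss. Establish your limit with the handling you adopt.

A few donors may still fail, and their normal RNase P does not exclude interference. In routine testing, check questionable negatives with a spiked aliquot. Use extraction or a swab when that fails or infection remains likely.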